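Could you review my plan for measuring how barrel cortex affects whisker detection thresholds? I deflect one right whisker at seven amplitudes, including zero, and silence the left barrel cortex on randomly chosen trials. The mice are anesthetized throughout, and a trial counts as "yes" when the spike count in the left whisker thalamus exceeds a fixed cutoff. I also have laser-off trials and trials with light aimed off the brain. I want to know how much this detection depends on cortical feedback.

Most people would first compare contralateral silencing with laser-off trials, and here that is right.

That comparison can mislead when an animal chooses its answer. Silencing one hemisphere may then bias reports toward "no" if contralateral and "yes" if ipsilateral, which calls for a bilateral condition. Evidence for this varies among labs, so you would check it in any behavioral follow-up. Your mice are anesthetized, however, and your "yes" is a spike count. There is no choice to bias, so go ahead.

1. Record in cortex to confirm suppression, especially at the strongest deflections, where activity may break through.
2. Verify that off-brain light leaves thalamic counts unchanged.
3. Using the same cutoff throughout, compute d′ = z(hit rate) − z(false-alarm rate) at each amplitude, taking false alarms from that condition's zero-amplitude trials.
4. Subtract laser-off values from silenced values within each mouse, and give an interval across mice.

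Report spontaneous firing alongside the thresholds. If it changes, that is part of the feedback effect you set out to measure.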